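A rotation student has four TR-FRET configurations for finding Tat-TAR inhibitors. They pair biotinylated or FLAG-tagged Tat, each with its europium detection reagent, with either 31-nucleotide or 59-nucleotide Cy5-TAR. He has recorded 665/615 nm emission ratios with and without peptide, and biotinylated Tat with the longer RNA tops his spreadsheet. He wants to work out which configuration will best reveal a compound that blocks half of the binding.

The leading configuration combines streptavidin with long RNA, and both can add signal independent of the TAR bulge. Clustering on tetravalent streptavidin may contribute, although that is unproven.

Write the ratio approximately as R = B + S + N, where B is no-peptide background, S comes from site-specific binding and N comes from other proximity. An inhibitor blocking a fraction f of specific binding removes fS. If N is unchanged, then:

Observed inhibition = fS/(S + N).

Brightness measures S + N, whereas sensitivity depends on the share belonging to S. If that share were one tenth, blocking half the binding would lower the net signal by just 5%.

Deleting the bulge removes most of S, so the share is approximately (R − Rmutant)/(R − B). He should estimate it for all four configurations and cross-check with arginine-substituted Tat. Unlabeled wild-type partners should also suppress the signal, while unlabeled mutants should not.

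He should choose a configuration with a large, reproducible loss. That will probably be the dimmer FLAG-Tat with short TAR. Relocating biotin to the RNA is unlikely to remove N.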